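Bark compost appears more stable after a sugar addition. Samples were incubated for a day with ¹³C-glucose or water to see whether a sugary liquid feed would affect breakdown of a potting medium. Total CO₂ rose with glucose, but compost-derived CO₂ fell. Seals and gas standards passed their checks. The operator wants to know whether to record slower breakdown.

**Possible cause.** The microbes have changed energy source but are still degrading compost to obtain nitrogen. Gross nitrogen release can rise severalfold while compost respiration declines.

**Action.** Repeat the gas assay together with ¹⁵N pool dilution. An ordinary ammonium test misses production that is consumed straight away.

1. Mix 99 atom% ¹⁵NH₄Cl, about 3 mg N per kg, into parallel glucose and water jars at matching moisture.
2. Extract separate sets in 1 M KCl at 0, 4 and 24 hours, or earlier if ammonium becomes scarce.
3. Diffuse with MgO onto acid traps, and measure ammonium-N (M) and ¹⁵N atom% excess (E).
4. For interval t, compute gross mineralisation as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). With stable M, use (M/t) × ln(E₀/Eₜ).

**Interpretation.** Slower breakdown is supported when both fluxes are below control values. If mineralisation is above them, record decoupling.

**Limits.** Microbial turnover also yields ammonium, and neither flux predicts long-term stability. The little available evidence concerns forest soil, so verify the response across doses in compost.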